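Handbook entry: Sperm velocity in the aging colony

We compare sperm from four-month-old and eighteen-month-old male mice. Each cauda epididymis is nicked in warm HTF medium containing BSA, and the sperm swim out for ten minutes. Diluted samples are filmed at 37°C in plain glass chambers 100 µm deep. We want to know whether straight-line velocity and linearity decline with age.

1. Confirm the source, because it determines the surface you need. Fresh ejaculated mouse sperm mostly stick to glass by their heads despite BSA, so they require a nonadhesive surface validated on fresh ejaculate. These samples come from the epididymis.
2. Keep the plain glass and BSA medium, because epididymal sperm rarely stick under these conditions. No coating is needed.
3. Film at a consistent time after swim-out, so that samples are comparable.
4. Track motile cells as usual and compare ages using each male's mean, because the male is the experimental unit.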